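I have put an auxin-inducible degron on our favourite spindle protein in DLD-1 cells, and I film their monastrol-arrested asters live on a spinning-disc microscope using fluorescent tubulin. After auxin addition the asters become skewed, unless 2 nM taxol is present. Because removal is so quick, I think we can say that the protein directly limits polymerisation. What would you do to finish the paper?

A skewed aster that taxol corrects can result from losing either a promoter or an inhibitor of assembly. Rapid degradation makes long-term adaptation less likely, but it cannot tell you which you removed. So far, your movies show participation in spindle microtubule dynamics.

First, give cells with and without auxin an hour on ice, then record prometaphase spindle volumes during rewarming. Capture a stack before warming, since surviving microtubules can mimic quicker polymerisation. Sluggish rebuilding would suggest that your protein helps assembly.

Second, test 1 µM purified protein with 1 mM GTP at 37 °C. Your hypothesis predicts reduced absorbance at 340 nm where tubulin assembles unaided. Also try 2.5–5 µM tubulin, at a level where buffer and BSA give nothing. Microscopically confirmed filaments there indicate promotion. If both experiments favour promotion, change the paper's conclusion.

Third, image EB3 comets in mitosis before writing anything about speed, because even a promoter's loss might accelerate individual ends indirectly. Labs disagree here and the evidence is sparse, so let those tracks show whether the familiar interpretation fits your cells.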